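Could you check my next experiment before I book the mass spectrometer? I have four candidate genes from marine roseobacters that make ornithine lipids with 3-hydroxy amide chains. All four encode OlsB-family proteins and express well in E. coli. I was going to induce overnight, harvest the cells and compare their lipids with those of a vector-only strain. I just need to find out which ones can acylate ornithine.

A quick verdict that your screen will miss active enzymes would confuse two families. That worry applies to GH3-like adenylating proteins, which use free fatty acids and should first be assayed in lysate with ATP, Mg²⁺, amino acid and detergent-dispersed acids, including non-hydroxylated ones. Your OlsB proteins draw on acyl-ACP, which the host already provides.

Book the instrument and go ahead. Induce the strains, perform Bligh–Dyer extractions on the pellets, and search for mono- and diacylated ornithine. Count products that are missing from the vector-only strain, and verify them by fragmentation.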